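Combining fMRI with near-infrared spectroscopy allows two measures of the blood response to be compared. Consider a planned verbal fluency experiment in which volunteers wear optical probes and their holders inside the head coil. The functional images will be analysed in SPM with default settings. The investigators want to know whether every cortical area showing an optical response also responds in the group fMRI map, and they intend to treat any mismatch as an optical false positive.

A mismatch is informative only where fMRI performed a test. SPM excludes voxels that do not stay above 80% of global mean intensity, and exclusion in a single volunteer removes them from the group. In EEG-fMRI using a Philips Intera 3T, 32-channel BrainAmp and SPM8, darkened left parietal cortex can be lost this way. For optical equipment, that experience is grounds for inspecting the whole brain.

The analyst should superimpose first-level and group masks on the anatomy, measure coverage beneath each probe, and compare gaps with the mean functional images. If dark but usable cortex is missing, each volunteer's normalised, smoothed volumes can be multiplied by G / M, where M is their smoothed mean and G is the average across volunteers. Near-zero denominators must be guarded, the models refitted and coverage confirmed.

This remedy is usable, but has no demonstrated advantage over modifying the mask. It neither improves signal-to-noise ratio nor removes darkening common to everyone. The two instruments should be compared only where fMRI tested usable signal, with other sites recorded as not assessable.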